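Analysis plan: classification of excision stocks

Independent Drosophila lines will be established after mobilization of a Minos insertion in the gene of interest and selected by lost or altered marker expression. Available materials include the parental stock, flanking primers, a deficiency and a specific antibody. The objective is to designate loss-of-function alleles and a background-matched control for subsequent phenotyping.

Protein level will be the primary criterion, because complete excision with intact exons does not guarantee expression. Every line will be stained, homozygous or over the deficiency, alongside positive and null controls. No line will be discarded or designated a control because its PCR product is of normal size. Lines reproducibly below the control range will undergo complementation testing, followed by sequencing of the entire locus, including introns, against the parental chromosome. Controls must show normal protein and phenotype. Since the frequency of lesions missed by PCR is unknown, disagreements between assays will be reported.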